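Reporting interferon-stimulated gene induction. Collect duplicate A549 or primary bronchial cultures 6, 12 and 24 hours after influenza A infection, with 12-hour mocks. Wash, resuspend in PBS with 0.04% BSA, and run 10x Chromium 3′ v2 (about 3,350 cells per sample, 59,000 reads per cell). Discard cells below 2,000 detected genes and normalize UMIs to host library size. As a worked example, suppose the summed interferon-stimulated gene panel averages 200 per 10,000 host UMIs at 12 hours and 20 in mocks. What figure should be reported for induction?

By harvest, a responding cell has spent hours accumulating interferon-stimulated transcripts. Washing removes its interferon, and it then sits in PBS with BSA, probably for tens of minutes, before lysis in a droplet. Signalling takes time to subside and most of these messages last hours, so it should still carry its response. A mock cell may switch on immediate stress genes during handling, but has little time or stimulus to mount an interferon response.

At lysis, only a fraction of each cell's messages is captured. That can hide a scarce interferon transcript in an individual cell, but capture applies similarly to both conditions, and you are summing a panel over thousands of cells. At roughly 10,000 host UMIs per cell, even mocks contribute about 20 counts each, which is ample.

An infected cell also loses host RNA to viral shutoff. Your denominator excludes viral reads, and a typical cell would need a severe loss to fall below 2,000 genes, so this mainly means that the result describes a share of host RNA rather than molecules per cell.

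Report tenfold induction (200/20, or about 3.3 log2 units) at 12 hours against the time-matched mock, specifying host-normalized panel expression averaged over cells passing quality control.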